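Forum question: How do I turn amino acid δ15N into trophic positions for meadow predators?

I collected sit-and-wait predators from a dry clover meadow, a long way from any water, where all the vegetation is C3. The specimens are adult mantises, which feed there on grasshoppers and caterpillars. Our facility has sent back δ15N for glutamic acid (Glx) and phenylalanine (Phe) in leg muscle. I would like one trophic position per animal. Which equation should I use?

Best answer: Use the standard one for C3 food webs:

TP = 1 + (δ15N_Glx − δ15N_Phe + 8.4) / 7.64

It would need changing if your predators were spiders. They appear to widen the Glx−Phe gap by only about 1.9‰ over their food, instead of 7.6‰, so they score roughly 0.75 too low unless their step is counted separately. You have mantises eating herbivorous insects, so there is no spider step in the chain. Go ahead with the ordinary constant, and expect values near 3.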